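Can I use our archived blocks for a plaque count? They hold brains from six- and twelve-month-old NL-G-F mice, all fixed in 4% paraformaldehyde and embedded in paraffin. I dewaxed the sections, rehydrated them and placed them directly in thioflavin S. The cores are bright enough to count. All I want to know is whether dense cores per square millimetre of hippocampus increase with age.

Yes, go ahead with those blocks. Paraformaldehyde becomes a concern in knock-in mice when sections undergo retrieval, usually with formic acid, for Aβ immunostaining. Plaques can then look diffuse and Aβ38 can smear or vanish, which is why Bouin's or Davidson's fluid is preferred for that work.

Your sections went directly into thioflavin S, and you are counting only dense cores, so that problem does not arise. Use matched hippocampal levels and one detection threshold, count blind to age, divide by the area examined, and compare ages using one value per mouse.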